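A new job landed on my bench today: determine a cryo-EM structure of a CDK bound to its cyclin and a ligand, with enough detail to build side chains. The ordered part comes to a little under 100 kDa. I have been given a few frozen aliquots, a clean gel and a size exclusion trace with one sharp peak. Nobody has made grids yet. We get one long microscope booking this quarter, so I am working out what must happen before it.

My instinct is to freeze in buffer and tune the ice. But complexes in this family can adopt essentially one orientation, probably because one face sticks to the air–water interface. That sharp peak tells me nothing about this, and I could spend the booking on a map smeared along one axis.

Could I just tilt on the day? One view tilted by θ covers sin θ of Fourier space, so 30° buys me half, through thicker ice. Detergent could cost several times more protein. I would rather correct the sample with a peptide from the first session.

1. I will order the 21-residue cryo-EM additive resembling the cyclin B1 amino terminus, with five lysines, no aromatics and a charge near +4. I cannot assume that similar peptides work.
2. I will dilute the complex to 0.4 mg/mL in 40 mM HEPES pH 7.9, 200 mM KCl and 2 mM MgCl₂.
3. Ligand and 200 µM peptide, about a 50-fold excess, go in on ice. One aliquot gets no peptide. The evidence is slim and the best dose unknown, so I need that control.
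4. Each plasma-cleaned R1.2/1.3 holey gold grid gets 4 µL at 5 °C and 100% humidity, then a 1–2 second blot before plunging.
5. I will screen at least 500 movies per condition with live 2D classification and 3D refinement, comparing angular spread and directional resolution. This is my decision point, and only grids with broad views and unstreaked density go forward.
6. I will collect at 300 kV with roughly 0.5 Å pixels, 70 electrons/Å² and 0.8–1.8 µm underfocus. Approaching 2.3 Å may take tens of thousands of movies.
7. I will inspect leftover density, especially in substrate grooves, in case it is peptide.

If the control already has adequate views, I can drop the additive. If both stay biased, I will consider trimming flexible domains, and then detergent or tilting.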